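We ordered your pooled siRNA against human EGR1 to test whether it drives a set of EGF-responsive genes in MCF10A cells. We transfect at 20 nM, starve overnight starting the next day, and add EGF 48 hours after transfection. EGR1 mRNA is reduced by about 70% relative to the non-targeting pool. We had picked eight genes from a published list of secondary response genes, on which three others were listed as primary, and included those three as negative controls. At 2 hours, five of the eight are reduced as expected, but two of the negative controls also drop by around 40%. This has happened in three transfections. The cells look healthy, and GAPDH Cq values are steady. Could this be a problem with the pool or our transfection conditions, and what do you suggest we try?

Your transfection conditions sound fine, and my best bet is that those two genes are partly EGR1-dependent in MCF10A cells. A primary gene can be induced without new protein yet still be boosted by basal or newly made EGR1 by 2 hours, and published classifications vary with cell type. Check how the list was made, too. A single late cycloheximide measurement can make a partly secondary gene look primary, because RNA keeps accumulating in the drug and hides earlier inhibition. An off-target effect of the pool is the other main possibility, and it would be just as reproducible.

- Test the individual siRNAs, or two independent ones, at 5 to 10 nM. If the drop tracks EGR1 knockdown across sequences, it is probably real. If it follows one sequence, leave that one out. Include your five responding genes, which need the same validation.
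- Sample at 0, 30, 60 and 120 minutes. A normal early rise followed by a deficit suggests reinforcement by new EGR1. A deficit before new EGR1 appears suggests basal EGR1 or weakened signalling, so check phospho-ERK at 10 minutes.
- Blot for EGR1 at 60 to 90 minutes to confirm that the induced protein is reduced.
- Add a mock transfection, in case the non-targeting pool is raising those two genes.

If the results remain ambiguous, rescue with siRNA-resistant EGR1 or use CRISPRi. For future negative controls, choose genes that remain fully inducible in cycloheximide in your cells, from their first rise onwards, and lack nearby EGR1 ChIP peaks.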